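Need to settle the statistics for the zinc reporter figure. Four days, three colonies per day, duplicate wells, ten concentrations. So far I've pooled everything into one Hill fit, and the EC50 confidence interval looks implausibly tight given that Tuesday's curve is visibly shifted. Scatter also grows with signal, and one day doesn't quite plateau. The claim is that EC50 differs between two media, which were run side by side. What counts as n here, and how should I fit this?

Your n is four days, paired across media. Colonies and wells share each day's conditions, so pooling them as independent points makes the interval too narrow.

1. Average duplicate wells and fit a four-parameter Hill curve for each colony in each medium, estimating log EC50.
2. Handle the growing scatter by fitting log signal to the log of the model, or by weighting by 1/predicted² if blanked values approach zero.
3. Average the colony log EC50s within each day and medium, then take the difference between media for each day. Any shift that Tuesday shares across media cancels, so keep it.
4. Run a paired t-test across the four days. The 95% interval is the mean difference ± 3.18 standard errors, which you back-transform to an EC50 ratio.

For the day without a plateau, share the Hill slope with the other days for that medium, and constrain the top only if their plateaus agree. Check whether the conclusion survives omitting that day. If it doesn't, repeat with higher zinc, watching OD for toxicity.

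Plot the four paired EC50s beside the curves and report the ratio with its interval. A nonlinear mixed model is an alternative, but gains little with four days. Avoid a Wilcoxon test, which cannot reach two-sided significance with four pairs.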